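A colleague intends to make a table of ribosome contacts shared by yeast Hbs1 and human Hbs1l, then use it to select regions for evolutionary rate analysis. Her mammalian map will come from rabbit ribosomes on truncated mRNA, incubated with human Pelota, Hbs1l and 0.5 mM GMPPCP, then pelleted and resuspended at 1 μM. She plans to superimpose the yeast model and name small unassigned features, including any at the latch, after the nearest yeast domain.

The naming step could put a false N-terminal contact into her table and send the rate analysis after the wrong region. Such samples can show latch density that looks like GMPPCP even at a nominal 1 μM, although this has not been systematically documented.

She should first inventory all reagents at their most concentrated, counting GMPPCP as 0.5 mM, and try that nucleotide in any compact density between h18, h34 and uS3. Given a good fit, she should report a probable reconstitution artifact with the assembly concentration, attach no mechanism, and exclude it from the table.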